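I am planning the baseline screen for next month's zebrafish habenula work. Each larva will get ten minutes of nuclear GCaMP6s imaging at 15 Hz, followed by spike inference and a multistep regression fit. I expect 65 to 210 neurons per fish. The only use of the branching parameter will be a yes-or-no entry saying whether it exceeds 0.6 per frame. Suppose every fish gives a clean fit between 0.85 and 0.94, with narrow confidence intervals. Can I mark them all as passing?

The step that matters is comparing each fish's all-neuron estimate, with its interval, against 0.6. On the numbers I am supposing, every one clears it comfortably.

I do remember that estimated m falls when neurons are dropped from habenula calcium recordings. That becomes a problem when someone takes a low value as evidence of distance from criticality, or compares animals with unequal counts. For those questions I would refit random subsets of several sizes and see whether the curves were still rising.

Here, though, I only need to know that m is above a floor. Having few neurons pulls the estimate down, whether that comes from pooling a small set's spikes into slow frames or partly from differences among the cells. If my 65-neuron fish reads 0.85 and that is an underestimate, it still passes. I won't be ranking the fish or using the values later, so equalizing counts would discard data without changing a single entry.

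I'll fit each larva once with all its neurons, inspect the fit as usual, and mark those fish as passing.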